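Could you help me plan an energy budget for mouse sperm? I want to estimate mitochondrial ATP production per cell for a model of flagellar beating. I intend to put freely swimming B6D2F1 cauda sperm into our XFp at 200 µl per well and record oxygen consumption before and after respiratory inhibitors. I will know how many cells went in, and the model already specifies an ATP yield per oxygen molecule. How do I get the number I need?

Dividing by the cells you put in would make your ATP estimate a hundred times too small, if they are evenly suspended. Only the sperm within a temporary 2 µl chamber contribute to a reading.

You can leave them swimming. Load about 8 × 10⁶ per well, which gives steady rates with complete reoxygenation between measurements. Confirm this over eight untreated cycles, then inject rotenone and antimycin A at 1 µM apiece.

Average cycles three to six and subtract the inhibited rate to obtain mitochondrial oxygen consumption. When the plate comes out, check the well bottoms for settled sperm, and only then mix and count 10 µl from each. Calculate:

ATP production per sperm = mitochondrial oxygen consumption × ATP per O₂ / (sperm per µl × 2 µl).

State in your model that uniform dispersion is assumed. It has not been demonstrated, and sperm resting under the sensor would exaggerate the ATP supply even with perfectly steady traces.

If oxygen recovers fully every cycle, rates are level from the third, the inhibitors lower consumption and you see no settling, use this estimate in your budget.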